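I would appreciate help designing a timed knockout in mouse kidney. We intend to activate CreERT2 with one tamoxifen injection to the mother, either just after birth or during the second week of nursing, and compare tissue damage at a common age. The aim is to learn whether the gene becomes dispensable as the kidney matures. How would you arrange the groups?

Most people would start by giving both groups the same dose and comparing histology. That can confuse a dispensable gene with one that was barely deleted. Measured kidney deletion of Pkd1 slips from about one allele in four after day 1–2 induction to one in a hundred after days 8–10, perhaps through changes in Cre activity or locus accessibility. Check your own line as follows.

1. Induce separate litters on day 2 and your later day. Harvest at one age, with roughly three pups from different mothers per group and uninduced controls.

2. Run duplex droplet PCR on Cre-positive flox/+ kidney DNA, at 100 ng per 25 µL. Calculate percent deletion as 200 × (1 − R/R0), where R and R0 are the target's inside/outside copy ratios in sample and wild type.

3. Verify both groups by calibrated junction counting, because leftover excised circles score as intact. Plan for 1% or less in the late group, accumulating 100 positives and judging them against undeleted controls.

Start the main experiment once deletion is sufficient and matched. If the late group lags, change its regimen and repeat the measurement.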